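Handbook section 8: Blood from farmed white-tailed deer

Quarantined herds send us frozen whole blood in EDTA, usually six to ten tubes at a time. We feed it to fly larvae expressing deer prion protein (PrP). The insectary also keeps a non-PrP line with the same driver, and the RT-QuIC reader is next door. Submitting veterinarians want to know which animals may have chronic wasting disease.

1. Base reports on climbing and survival. Infected blood harms PrP flies without yielding the head seeding that brain does, so negative fly RT-QuIC clears no deer.
2. Run both lines with every sample, buffer, and identically handled blood from infected and uninfected deer. Brain-spiked blood cannot demonstrate detection of naturally infected blood.
3. Give third-instar larvae 250 microlitres of blood, diluted 1:100 in buffered saline, in their food. Rehouse emerging adults on clean food at 25 °C to end exposure.
4. Repeatedly tap down three vials of 15 age-matched, mated females, keeping zones and timing constant. Regress (N + top − bottom)/(2N) on age per vial, with N counting all flies, because the signal is the rate of decline.
5. Log deaths three times weekly, since a log-rank comparison provides supporting evidence.
6. Report a presumptive positive when only PrP flies decline significantly faster than their uninfected-blood controls. Report no effect as not detected. Repeat after failed controls, conflicting phenotypes or harm to both lines.
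7. Confirm independently in donor material, because cutoffs and field accuracy remain unvalidated.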